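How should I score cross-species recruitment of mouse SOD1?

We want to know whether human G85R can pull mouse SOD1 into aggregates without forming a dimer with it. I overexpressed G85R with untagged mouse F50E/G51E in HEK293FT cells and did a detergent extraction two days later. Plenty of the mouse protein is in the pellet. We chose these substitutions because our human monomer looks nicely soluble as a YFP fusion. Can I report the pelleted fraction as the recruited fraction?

Best answer: People usually count pelleted partner as recruited, but that assumes it stays soluble alone. Untagged F50E/G51E, mouse or human, pellets roughly like A4V under your conditions. Your fusion's appearance cannot certify detergent solubility, even for the human protein.

Transfect the mouse construct without G85R, keeping expression, harvest and extraction unchanged. Compare its pellet-to-supernatant ratio with wild-type and A4V standards, and use pelleting as your readout only if it is near wild type. Otherwise, compare ratios with and without G85R at 24 and 48 hours, subtract no fixed background, and test association separately.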